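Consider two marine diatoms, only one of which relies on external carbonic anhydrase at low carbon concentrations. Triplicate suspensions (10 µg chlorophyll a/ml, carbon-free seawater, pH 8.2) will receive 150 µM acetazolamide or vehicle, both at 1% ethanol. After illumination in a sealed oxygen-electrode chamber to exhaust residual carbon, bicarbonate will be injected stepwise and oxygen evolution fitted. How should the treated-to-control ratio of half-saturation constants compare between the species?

I start with the carbon supply. At pH 8.2, under one percent of dissolved inorganic carbon is CO2, and its uncatalysed replenishment from bicarbonate is slow. At this chlorophyll concentration, I roughly estimate a photosynthetic capacity of 20 µM per minute, against an uncatalysed supply of a few µM per minute at 100 µM bicarbonate. Losing the external enzyme should therefore matter considerably to the species that relies on it.

Could acetazolamide also inhibit internal carbonic anhydrases and shift both species? It would need to enter the cells appreciably, but it penetrates poorly during short assays, so I expect little effect. The ethanol is matched within each ratio.

I also wonder about pH drift during carbon depletion. A large rise would lower CO2 availability, but little residual carbon is available to consume, and the treated and control suspensions start alike. With ordinary buffering, I would not expect drift to erase the contrast.

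I expect a treated-to-control half-saturation ratio clearly above one in the diatom that relies on external carbonic anhydrase, and close to one in the other. Maximum rates should change little, provided the bicarbonate additions reach saturation.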